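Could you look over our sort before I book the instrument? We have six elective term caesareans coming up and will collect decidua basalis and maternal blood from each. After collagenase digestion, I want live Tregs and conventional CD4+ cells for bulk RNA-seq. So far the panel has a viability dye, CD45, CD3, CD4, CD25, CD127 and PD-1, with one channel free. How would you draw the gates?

Give that channel to CD26, which is low on Tregs and present on most conventional cells. In decidua, a CD127-low requirement discards genuine Tregs and may distort the profile you sequence.

Display CD25 against CD26 for live CD4+ T cells. Send CD25-high CD26-low events to the Treg tube, including those positive for CD127. Leave a gap, then send the CD25-low/intermediate events to the conventional tube. Just record PD-1. The bright FOXP3-negative cells are more likely effectors than another regulatory subset, and dropping them can make shared activation genes seem specific to Tregs. In blood, use CD25-high CD127-low versus CD25-low CD127-positive.

Experience differs among labs, so rehearse on a few donors. Fix some surface-stained digest and overlay FOXP3/Helios double-positive cells on the CD26 and CD127 plots. For each gate, work out what fraction of its cells are double-positive and what fraction of all double-positive CD4+ cells it catches, then weigh both. Check the two sorted tubes with the same stain, and allow for roughly a fifth of the Treg tube not being double-positive.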